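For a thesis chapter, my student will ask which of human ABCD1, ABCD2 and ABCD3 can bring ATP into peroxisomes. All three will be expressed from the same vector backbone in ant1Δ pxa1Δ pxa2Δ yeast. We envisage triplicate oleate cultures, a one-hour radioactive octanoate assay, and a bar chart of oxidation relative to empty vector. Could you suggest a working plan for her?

Octanoate oxidation in this mutant reveals ABCD2 and ABCD3 after growth on ethanol, but not after growth on oleate. ABCD1 is visible after both, so your proposed chart would wrongly suggest that it alone is active.

Have her grow all four strains overnight at 28°C on ethanol. A suitable medium is 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, supplements and 2% ethanol. It should contain neither oleate nor Tween 80.

She can then run your one-hour assay on washed cells at matched density, sum the labelled CO₂ and acid-soluble products, and plot each transporter against the ethanol-grown empty vector.

Because oxidation also requires CoA, the chapter needs a measurement of peroxisomal ATP before it claims uptake. I'd start by trying a peroxisome-targeted ATeam sensor in ethanol-grown cells, with cytosolic and nonbinding controls. Where a transporter raises both oxidation and ATP above empty vector, she should present it as supporting ATP uptake. Where only oxidation rises, she should report just that.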